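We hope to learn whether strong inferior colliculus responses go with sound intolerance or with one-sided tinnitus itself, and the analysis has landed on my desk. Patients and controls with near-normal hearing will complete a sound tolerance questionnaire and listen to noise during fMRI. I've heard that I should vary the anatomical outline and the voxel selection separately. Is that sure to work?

Can these choices change the answer? Yes. A larger response in tinnitus patients, obtained with individual outlines and condition-specific voxels, can lose significance with a template and a fixed set. Does the outline alone move the measurement? Yes, in the left colliculus, whichever ear rings, and it probably outweighs the voxel rule. Whether that carries over to our cohort is something I must test.

Will separate changes show which choice my estimates depend on? Yes, provided the confidence intervals are tight enough. They won't identify the more accurate outline, which remains an open question, or guarantee that I can disentangle two closely associated symptoms.

I'll fit one model containing tinnitus status and intolerance score. With the voxel rule unchanged, I'll feed it responses from a template and then from outlines drawn blind to both variables. After that I'll retain one outline and compare fixed with per-condition voxels. For each swap, I'll inspect both coefficients and their intervals.

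I will firmly link a larger response to either symptom only if its coefficient holds up through both swaps.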